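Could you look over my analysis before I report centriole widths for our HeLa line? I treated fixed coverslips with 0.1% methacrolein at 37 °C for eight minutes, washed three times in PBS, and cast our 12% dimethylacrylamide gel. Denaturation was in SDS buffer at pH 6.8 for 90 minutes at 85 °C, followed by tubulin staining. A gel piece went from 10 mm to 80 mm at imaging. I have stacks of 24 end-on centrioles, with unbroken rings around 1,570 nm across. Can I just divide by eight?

The eight minutes in methacrolein, followed by washing, is the detail that matters here. Centrioles lag behind the gel when this treatment runs to 20 minutes or more, and after hours they may expand only about fivefold in an eightfold gel. Your incubation falls within the 7–10 minute optimum, so that concern does not apply. Your gel and denaturation conditions also suit centrioles. Go ahead with the ordinary conversion.

1. Calculate the gel factor from its size at imaging. For your piece, 80 mm divided by 10 mm gives 8.0. If any stacks came from another gel, use that gel's own factor.
2. Confirm that the pixel size in the image files matches the objective and zoom you used, and that the software has not already rescaled the distances.
3. Keep the centrioles that are truly end-on, and select the same position along each barrel. Tilt and changes in width along the barrel would otherwise add scatter.
4. Draw intensity profiles through the centre of each ring in two perpendicular directions and average the diameters. Use one definition throughout, such as the distance between opposite intensity peaks.
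5. Divide each diameter by the gel factor. Your typical ring becomes 1,570 nm divided by 8.0, or about 196 nm. That is a reasonable size for a centriolar tubulin ring, and the continuous staining is reassuring too.
6. Report the mean, standard deviation, and numbers of centrioles and independent preparations. Give the marker, diameter definition, gel factor, and preparation conditions so that others can compare their measurements with yours.

Nothing you describe calls for new samples or an additional correction. The stacks you already have are suitable for this analysis.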